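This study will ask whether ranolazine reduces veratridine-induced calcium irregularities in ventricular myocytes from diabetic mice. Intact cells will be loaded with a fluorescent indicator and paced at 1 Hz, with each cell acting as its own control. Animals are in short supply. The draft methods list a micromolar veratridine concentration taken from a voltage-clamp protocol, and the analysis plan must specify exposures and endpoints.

**Dose selection.** In myocytes from healthy adult male mice paced at 1 Hz, 20 nmol/L veratridine evokes unpaced transients within minutes. Larger doses appear to cause irreversible calcium overload, so the draft concentration risks making rescue impossible. Because this sensitivity is not established in diseased cells, 20 nmol/L will be tried as a starting value.

A few separate cells from the same diabetic isolations will receive vehicle, 20 nmol/L or the draft concentration for the complete protocol duration. We will count unpaced events and hypercontracted cells in each group, adjusting the dose if needed.

**Main comparison.** Regularly responding cells without baseline events will be imaged at 20 Hz through baseline, veratridine, veratridine plus ranolazine, and veratridine alone again. Each treatment will last over two minutes. The endpoint is the number of non-stimulated peaks in its last 50 seconds, compared within cells for reduction and return.

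**Commitment.** The study will proceed with the concentration that maintains events above vehicle while the diabetic cells survive.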